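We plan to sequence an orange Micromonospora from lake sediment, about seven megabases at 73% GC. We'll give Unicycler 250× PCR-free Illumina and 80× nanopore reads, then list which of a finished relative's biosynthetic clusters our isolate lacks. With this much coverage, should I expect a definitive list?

You would be inferring absence from a process that needn't recover all sequences equally. Poorly recovered ones stay invisible as the total grows. An early microRNA counting panel, for unknown reasons, can miss the most plentiful microRNA in induced neurons, which quantitative PCR readily finds.

Your blind spot would be Unicycler's short-read graph, probably through library bias. Long reads mostly resolve that graph, so your list of missing clusters could be too long.

At your GC content, a hybrid can omit over a tenth of the genome, whole clusters included. The evidence is thin and labs disagree, so check your isolate. Assemble the nanopore reads separately, polish with Illumina, and match clusters between assemblies by nucleotide alignment. Unless both the long-read assembly and the raw long reads support absence, write "not detected in this assembly".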